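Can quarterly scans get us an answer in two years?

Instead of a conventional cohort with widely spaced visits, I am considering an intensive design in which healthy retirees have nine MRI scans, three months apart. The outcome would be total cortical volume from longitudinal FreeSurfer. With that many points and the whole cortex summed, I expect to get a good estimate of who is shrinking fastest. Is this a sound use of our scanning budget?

Best answer: You would learn much more from fewer scans spread over more years. In healthy older adults, the reliability of structural change averages about 0.25 over two years, 0.5 over four, 0.7 over six and 0.8 over eight. Each additional evenly spaced scan within a fixed period buys only about 0.02. Summing the cortex won't rescue you, because total cortical volume, like mean thickness, does little or no better than a typical region.

You can compare schedules with reliability = S/(S + E/T). Get S, the variance of slopes in percent per year, from comparable people with at least four scans over more than four years, adjusting for age, sex, cohort and scanner. E is half the variance of percentage differences between rescans on separate days. T is the sum of squared distances of your scan times, in years, from their mean.

Your nine visits give T = 3.75. Four visits at years 0, 2, 4 and 6 give T = 20. Keep the longitudinal stream, use cortical volume if it suits your hypothesis, and book the six-year schedule.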